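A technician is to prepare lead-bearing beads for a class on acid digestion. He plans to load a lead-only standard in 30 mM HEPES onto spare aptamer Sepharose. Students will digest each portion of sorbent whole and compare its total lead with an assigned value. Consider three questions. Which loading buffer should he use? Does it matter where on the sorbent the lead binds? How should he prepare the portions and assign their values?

**1. The buffer.** Most people would reach for the familiar HEPES, and here they would be right. Aptamer Sepharose retains lead in 30 mM HEPES, which is all the exercise requires. The standard contains no cadmium or cobalt, so the buffer's failure to separate those metals costs him nothing.

**2. The binding site.** It makes no difference in this class. It would matter if he wanted to show that the sequence recognises lead, because control DNA also retains lead in HEPES. For that purpose he would load and wash in 5 mM MgCl₂ alone, at pH 6.0 and 4 °C, and check a poly-T cartridge and competing metals. His students, however, will digest the entire sorbent. Lead enters the digest whether it was held by the folded aptamer, elsewhere on the DNA or on the support. A control sequence would not alter the assigned value.

**3. The preparation.** An ordinary mass balance is sufficient.

- Place equal portions of sorbent, such as 30 mg, in acid-cleaned cartridges.
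- Condition each with 5 mL of the HEPES buffer.
- Load a known mass of lead in 1 mL of buffer, choosing enough to measure comfortably in the final digest.
- Rinse with 1 mL of buffer to displace the remaining loading solution, collecting both flow-through and rinse.
- Measure the lead in those liquids and subtract it from the amount loaded. The difference is that portion's assigned value.
- Treat another portion with lead-free buffer to provide a blank.
- Transfer each bed completely to a labelled digestion vessel, without any EDTA elution.

After digestion, students multiply concentration by final volume, subtract the blank and divide by the assigned value to obtain their recovery. The technician should prepare the class set in HEPES as planned.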